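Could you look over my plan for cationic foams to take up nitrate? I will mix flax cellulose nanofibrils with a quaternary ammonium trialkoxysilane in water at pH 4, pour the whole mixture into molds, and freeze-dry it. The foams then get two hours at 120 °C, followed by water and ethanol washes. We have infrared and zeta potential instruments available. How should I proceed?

Go ahead at pH 4. That condition causes trouble when fibrils are washed before curing, probably because the silane is still uncondensed and rinses out. Such preparations call for about a day near pH 8. You dry the entire mixture, so the silane reaches the oven with the cellulose, and conventional curing can fix it.

Mold, dry, cure, and wash as planned, making an untreated foam alongside. After the ethanol wash, confirm retention as usual by looking for added alkyl infrared bands and a positive zeta potential on dispersed fragments.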